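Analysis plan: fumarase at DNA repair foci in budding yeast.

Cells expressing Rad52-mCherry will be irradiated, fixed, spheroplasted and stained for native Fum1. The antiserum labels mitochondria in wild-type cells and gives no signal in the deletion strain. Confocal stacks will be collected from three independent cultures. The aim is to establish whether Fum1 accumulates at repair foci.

Negative staining will be interpreted only after the antiserum has detected Fum1 inside foci. The deletion strain establishes specificity, and staining Rad52 would establish penetration, but neither excludes hidden Fum1 epitopes.

The first batch will therefore include strains expressing GFP-Fum1, with and without Rad52-mCherry. The fusion will retain the epitopes but lack the mitochondrial presequence, and its nuclear entry will be checked. All strains will receive identical antiserum, processing and far-red secondary.

Control foci will be outlined using GFP. For both GFP and far-red, enrichment will equal focus intensity divided by adjacent nucleoplasmic intensity, each corrected for background. Dim cells will be included, staining of diffuse fusion confirmed, and native Fum1 exposures set separately.

If both channels rise together at Rad52 foci, flat native staining will be reported as "no detectable enrichment". If only GFP rises, or the fusion avoids these foci, the outcome will be "undetermined". Recruitment of the fusion will not count as native recruitment. How often antibodies fail this way is unknown, so ours will be checked directly.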